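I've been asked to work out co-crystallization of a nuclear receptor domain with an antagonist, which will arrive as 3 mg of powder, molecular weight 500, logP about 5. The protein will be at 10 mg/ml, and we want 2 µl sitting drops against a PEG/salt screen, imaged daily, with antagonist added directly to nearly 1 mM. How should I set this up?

I need to carry an oily substance into water by way of a concentrated stock. Whatever dissolves it at first will be a minor ingredient afterwards, and may no longer keep it in solution. That makes the final mixture the place to judge a solvent.

If I reach for DMSO by habit, the antagonist might precipitate throughout the screen, and I'd score usable conditions as failures. With a kinase inhibitor, this can prevent crystals altogether, while another stock solvent allows them. Whether my antagonist does the same needs checking.

I'll make two 10 mM stocks, each 1 mg in 200 µl. One will be in DMSO, and the other in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, a little-tested mixture that probably shelters ligand in micelles. I'll add 0.2 µl per drop across a few conditions. Drops without receptor should reveal insoluble antagonist, and drops without antagonist should show whether the receptor tolerates each vehicle. The full screen gets the stock that does better on both counts.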